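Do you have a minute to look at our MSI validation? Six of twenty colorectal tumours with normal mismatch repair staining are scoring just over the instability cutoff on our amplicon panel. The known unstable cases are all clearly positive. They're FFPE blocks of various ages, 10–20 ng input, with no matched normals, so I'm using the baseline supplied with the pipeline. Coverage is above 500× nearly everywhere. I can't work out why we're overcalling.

I'd suspect the supplied baseline first. Repeat slippage depends on the polymerase, cycle number and sample preparation, so a baseline built elsewhere can push stable tumours just over the cutoff while true positives remain obvious.

The quickest test is to run normal FFPE tissue through your workflow, ideally resection margins from those six cases, alongside duplicate libraries from the tumours.

- If the normals also score high, rebuild the baseline from at least 20 to 30 normals spanning your block ages and inputs. They needn't be matched. Drop loci that are consistently noisy.
- If duplicates disagree or scores rise with block age, you probably have too few amplifiable molecules, and 500× is just rereading them. Quantify by qPCR, increase input where possible and set a minimum.
- If the same distinct alleles appear in a tumour and its normal, they are germline variants. Exclude those polymorphic loci from tumour-only scoring.

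Then set the cutoff with an indeterminate zone and confirm it on independent cases, since tuning it on these twenty would flatter your specificity. If normal tissue is unavailable, independently confirmed stable tumours can provide the baseline. Recheck it whenever you change polymerase, even between similar high-fidelity enzymes, because fidelity ratings describe base substitutions and don't reliably predict slippage.

Check any persistent positive by conventional MSI PCR and review its staining. Retained but nonfunctional mismatch repair protein does occur, though it is unlikely to explain six of twenty.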